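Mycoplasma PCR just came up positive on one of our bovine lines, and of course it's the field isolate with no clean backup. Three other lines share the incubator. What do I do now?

Quarantine the isolate and treat it, as it can usually be cured.

- Today, move it to a separate incubator, give it its own reagents and handle it last. Discard shared opened media and clean the hood and incubator.
- Retest it and test the other three, treating them as suspect until negative again in two weeks.
- Freeze several vials before treatment, labelled as contaminated.
- Treat one flask with Plasmocin at 25 µg/ml for two weeks, keeping an untreated flask in reserve. If it carries Theileria, check schizonts weekly, since antibiotics can harm the parasite.
- Retest two and four weeks after stopping antibiotics, and bank once both are negative.

If it stays positive, try another regimen, such as BM-Cyclin, on the reserve flask.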